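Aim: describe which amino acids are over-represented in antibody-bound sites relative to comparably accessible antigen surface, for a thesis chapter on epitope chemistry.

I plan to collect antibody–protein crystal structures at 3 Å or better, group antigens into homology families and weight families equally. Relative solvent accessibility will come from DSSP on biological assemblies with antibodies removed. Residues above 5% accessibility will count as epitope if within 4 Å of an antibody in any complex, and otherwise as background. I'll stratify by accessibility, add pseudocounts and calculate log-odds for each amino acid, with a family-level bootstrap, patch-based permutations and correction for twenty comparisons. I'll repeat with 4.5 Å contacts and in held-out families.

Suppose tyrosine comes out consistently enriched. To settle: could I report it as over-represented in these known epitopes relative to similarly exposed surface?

The proposed claim is descriptive, so we need to ask whether any processing step could manufacture a tyrosine excess. Removing the antibody leaves the antigen in its bound conformation, where a side chain may have been drawn outward. That can move some residues between accessibility strata, but the comparison still holds for the structures as observed. It would matter more if we were claiming to predict epitopes from unbound proteins.

DSSP ignores attached sugars, so some shielded surface will count as exposed background. That should bear most directly on asparagine, serine and threonine near glycosylation sites, and it seems unlikely to create a consistent tyrosine signal across unrelated families. Using biological assemblies already keeps buried subunit interfaces out of the background.

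Next we have the normalisation and the distance rule. Tyrosine is large, so at equal relative accessibility it presents more area than serine and has more chances to fall within 4 Å of an antibody. Repeating at 4.5 Å does not remove that effect. However, size would be one explanation for why tyrosine residues are contacted more often, and the residue count would still be correct. It would undermine a claim about preference per unit area or binding energy, neither of which is proposed.

The background also contains epitopes nobody has crystallised, which would probably dilute a contrast, and the words “known epitopes” allow for that. Pooling complexes gives heavily studied antigens larger epitopes, but equal family weights stop them dominating. Patch permutations deal with neighbouring residues being contacted together. Pseudocounts could distort sparse strata, although tyrosine should be common enough for real counts to dominate, and a sparse-data accident is unlikely to recur in held-out families.

I would go ahead as planned. If the enrichment survives the stated checks, we can report tyrosine as over-represented in these known epitopes compared with surface residues of similar relative accessibility. I am confident in that reading, and the risk that these processing steps make it misleading looks low.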